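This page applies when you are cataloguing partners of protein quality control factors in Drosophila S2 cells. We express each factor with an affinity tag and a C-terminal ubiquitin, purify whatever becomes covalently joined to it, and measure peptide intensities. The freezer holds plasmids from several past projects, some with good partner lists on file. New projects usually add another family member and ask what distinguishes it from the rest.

Use K48R ubiquitin in every ubiquitin-activated interaction trap, however well a relative performed with wild-type ubiquitin.

1. Sequence the stock plasmids and rebuild any that retain ubiquitin's lysine 48. That residue can cost one bait virtually its whole list while its paralog loses nothing obvious. It probably seeds chains that trigger proteasomal destruction, so factors involved in degradation deserve particular suspicion.
2. Rerun older baits as K48R, because mixed ubiquitin variants can imitate biological differences.
3. Prepare ubiquitin-only and matched ΔGG controls. The first reveals capture unrelated to the bait, and the second lacks the final two glycines needed for conjugation.
4. Look for a ladder on a blot, present only with active bait, to verify trapping.
5. Collect about twelve denaturing isolations each of active and ΔGG bait, since halving replication may lose most hits. Compare their bait-normalized means by permutation at a 5% false discovery rate.
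6. Check apparent specificity by proximity biotinylation, which avoids fused ubiquitin. Our rule comes from one human cell line, and fly baits may behave differently.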